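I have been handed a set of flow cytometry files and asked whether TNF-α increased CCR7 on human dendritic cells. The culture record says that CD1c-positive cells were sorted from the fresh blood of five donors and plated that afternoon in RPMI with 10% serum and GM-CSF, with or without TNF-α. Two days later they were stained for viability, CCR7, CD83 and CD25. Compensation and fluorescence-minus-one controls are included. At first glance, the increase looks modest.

A CCR7 signal reflects the receptor that a cell has put on its surface in response to everything in its culture, so I need to consider the whole medium before attributing a result to TNF-α.

The complication I know of concerns dendritic cells made from monocytes with GM-CSF and IL-4. If that IL-4 remains during maturation with TNF-α alone, even at 1 ng/mL, CCR7 stays lower than it should. With such a history, I would ask for a repeat using thoroughly washed cells in fresh GM-CSF and TNF-α.

These cells were sorted directly from blood. They had no differentiation culture, and nobody gave them IL-4 or IL-13. There is no carryover to remove, so I can analyze the files in the usual way.

1. I will check compensation and exclude any stretches of unstable acquisition.
2. I will gate on intact, single, live cells and confirm that survival is similar in both conditions, since dying cells can bind antibody nonspecifically.
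3. I will set positive gates from the fluorescence-minus-one controls and hold them constant within each donor.
4. I will export the CCR7-positive percentage and median fluorescence, along with CD83 and CD25, to see whether the markers move together.
5. I will subtract each donor's untreated value from the treated value. Blood dendritic cells mature somewhat in culture by themselves, so the matched two-day control is the right baseline.
6. I will plot all five pairs and report the mean difference with its 95% confidence interval. For five donors, that is the mean plus or minus 2.78 times the standard error of the differences.

If the increase is still modest after that, I will report it as modest under these conditions. I will add that staining measures receptor expression, and that any claim about migration would need a chemotaxis assay.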